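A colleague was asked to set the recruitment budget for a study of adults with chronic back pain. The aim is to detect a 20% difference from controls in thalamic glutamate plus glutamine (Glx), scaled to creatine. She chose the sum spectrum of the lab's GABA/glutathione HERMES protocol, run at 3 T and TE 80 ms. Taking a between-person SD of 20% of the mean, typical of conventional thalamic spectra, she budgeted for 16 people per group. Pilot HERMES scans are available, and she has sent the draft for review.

The arithmetic is right, but the assumed spread belongs to short-TE PRESS. In adults, HERMES sum Glx usually has a much larger coefficient of variation (CV, SD/mean), exceeding even that of the GABA difference spectrum. Keeping all transients without subtraction does not prevent this, and the estimate can depend on linewidth. The budget should be rebuilt as follows.

1. Match the CV to the region and spectrum. For 80% power at two-sided α = 0.05, each group needs about 16 × (CV/d)² people, with d = 20 here. Round thalamic planning values of 20% for PRESS, 35% for the difference and 55% for the sum give 16, 49 and 121. Her design could therefore be about seven times too small.

2. Fund short-TE PRESS in the same voxel as the primary outcome. Converting HERMES values is no alternative. Neither estimate reliably retains the PRESS ordering of participants, and a multiplier changes neither ranks nor CV.

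3. Check the planning values locally. They reflect Siemens scanners and Osprey fitting without ground truth, and findings elsewhere are mixed. With pilot group labels hidden, calculate each estimate's CV and linewidth correlation by scanner. Examine frequency drift too, since it changes Glx co-editing in the difference spectrum. Then repeat step 1.

4. Obtain paired scans if she still hopes to omit PRESS. Calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth. Regress percentage differences on pair means to look for proportional bias. Substitution needs consistency above about 0.75.

5. If only HERMES is possible, make the aim exploratory. Budget for the difference estimate, provided the pilot supports that choice, and retain the sum as a separate sensitivity analysis. The tighter estimate is not necessarily the more accurate.

6. Specify adjustment for linewidth and scanner, and compare spectral quality between groups, since participants in pain may move more.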